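Seeing normal images, you might assume that the actin marker GMA-GFP leaves fly fat cells undisturbed. In fact it changes their migration speed, for unknown reasons, as tracking nuclei with and without it reveals. In general, a measuring aid can alter a living process without visible harm.

Exercise.

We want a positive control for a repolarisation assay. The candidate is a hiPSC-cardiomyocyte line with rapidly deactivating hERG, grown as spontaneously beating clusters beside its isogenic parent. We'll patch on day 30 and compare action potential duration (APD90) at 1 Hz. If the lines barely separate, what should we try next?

Solution. Both samples receive an aid that acts on the measured process, so both baselines may move. The stimulus corresponds to the marker, and APD to speed. The direction is particular to these cells: pacing can shrink the gap, probably because beats are triggered before late-diastolic voltages diverge. A useful line might be discarded.

Try leaving the stimulator off. Record 1–2 minutes without holding current, and compare APD90, take-off potential and upstroke velocity over at least ten stable beats. Check that slower beating doesn't explain a longer APD. Then pace below 1 Hz, if intrinsic beating permits. Don't chase separation with faster rates, which selectively lose long-APD clusters.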